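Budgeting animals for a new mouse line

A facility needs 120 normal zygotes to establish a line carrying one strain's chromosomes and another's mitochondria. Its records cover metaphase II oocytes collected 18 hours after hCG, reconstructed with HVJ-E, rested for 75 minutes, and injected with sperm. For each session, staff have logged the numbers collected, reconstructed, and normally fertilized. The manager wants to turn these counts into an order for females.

The 75 minutes between fusion and injection deserve attention before any arithmetic. Oocytes this old activate readily, and spindle transfer can trigger them despite the use of HVJ-E. Some may resume meiosis while awaiting sperm, so the recorded yield could inflate the animal order.

Estimate the yield again with sperm injected into the intact recipient first. Follow immediately with 5–10 minutes in 2.5 µM cytochalasin B and remove the recipient's spindle. Give half the donor karyoplast 40–60 seconds in HVJ-E, press it into contact under the zona for 3–5 minutes, and wash thoroughly once fused. Fertilization can then approach the ICSI-only rate.

Support comes from one laboratory, with mixed outcomes elsewhere. Pilot both schedules side by side, using about 80 oocytes of equal age for each, plus ICSI controls.

For the better schedule, calculate f as zygotes with two pronuclei and a second polar body divided by reconstructions. The facility needs 120/f reconstructions, or 150 if f is 0.8. Divide by the successful reconstructions obtainable per female, separately for each strain.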